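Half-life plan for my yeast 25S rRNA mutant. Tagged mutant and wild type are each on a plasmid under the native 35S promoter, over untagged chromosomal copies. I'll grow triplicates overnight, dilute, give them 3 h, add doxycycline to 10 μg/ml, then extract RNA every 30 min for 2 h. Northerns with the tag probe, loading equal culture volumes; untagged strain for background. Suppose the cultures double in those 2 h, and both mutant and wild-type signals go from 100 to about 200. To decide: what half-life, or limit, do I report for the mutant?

Report neither a half-life nor a limit, because transcription was never shut off. The native 35S promoter is transcribed by RNA polymerase I and does not respond to doxycycline, which needs an engineered Tet-regulated system.

With equal culture volumes loaded, a completely stable RNA would stay at 100 after a true shut-off. A rise to 200 shows continued synthesis keeping pace with growth. A rapidly degraded mutant would also double, just from a lower steady-state level, which setting each starting signal to 100 conceals.

Put both constructs under a repressible promoter, such as GAL7 with glucose shut-off or Tet-off in a suitable strain, confirm that the tagged precursor disappears, and repeat the time course.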